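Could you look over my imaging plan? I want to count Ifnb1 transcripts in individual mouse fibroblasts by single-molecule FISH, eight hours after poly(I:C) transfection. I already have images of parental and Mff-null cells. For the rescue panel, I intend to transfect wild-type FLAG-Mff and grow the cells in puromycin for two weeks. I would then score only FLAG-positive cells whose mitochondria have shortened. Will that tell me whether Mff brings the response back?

Mff phosphorylated at its AMPK site drives fission but supports MAVS poorly, and stable expression can push it into that state. Your FLAG-positive cells with short mitochondria could therefore remain poor responders. Skip puromycin and stimulate about 24 hours after transfecting wild-type Mff, or make the stable line with non-phosphorylatable S146A, accepting the loss of AMPK control. Include empty-vector and unstimulated coverslips. Since the supporting evidence is narrow, blot sister wells and compare the phosphorylated-to-total Mff ratio with parental cells before interpreting low transcript counts.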